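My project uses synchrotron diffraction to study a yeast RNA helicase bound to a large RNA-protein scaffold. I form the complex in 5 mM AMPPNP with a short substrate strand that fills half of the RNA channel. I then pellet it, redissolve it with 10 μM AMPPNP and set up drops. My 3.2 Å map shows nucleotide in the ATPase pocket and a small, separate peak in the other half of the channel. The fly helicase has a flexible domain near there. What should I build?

Try a second AMPPNP before any part of that domain. The unfilled channel binds bases and phosphates, and it was exposed to 5 mM nucleotide. Your nominal 500-fold dilution is no guarantee of removal: C ≈ 10 μM + f × 5,000 μM, so a carried-over volume fraction of just 0.01 gives 60 μM.

List every ingredient at its maximum concentration, including the crystallization solution. Use the ATPase-bound nucleotide as a size reference. A much larger peak, or one continuous with a chain, should be tried as protein or RNA first. If the sizes match, fit AMPPNP, looking for a stacked base and phosphates beside basic residues or magnesium. Compare ions and other additives using omit maps and cross-validated refinement. The fly assignment is unsafe unless that particular domain is conserved.

This explanation rests on sparse evidence, so check equal-resolution maps with longer RNA, and crystallize without AMPPNP if possible. Present a good fit as a likely remnant of assembly at 5 mM, without functional interpretation. Build nothing if it is unclear.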